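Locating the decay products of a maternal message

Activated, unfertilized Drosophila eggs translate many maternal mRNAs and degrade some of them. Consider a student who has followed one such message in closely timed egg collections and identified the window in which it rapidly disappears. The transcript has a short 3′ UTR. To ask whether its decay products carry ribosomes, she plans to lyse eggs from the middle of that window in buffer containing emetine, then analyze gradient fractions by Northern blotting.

Continuous synthesis keeps an unstable mRNA mostly full-length, making its intermediates easy to miss. In transcribing cells, a shutoff lasting about one half-life before ribosome arrest helps expose them. Unfertilized eggs, however, do not replenish their maternal messages, so the student's transcript is already decaying without replacement.

Her standard preparation is therefore appropriate, and actinomycin D is unnecessary. She should fractionate as intended and probe both ends of the coding region. Shortened polysomal RNA lacking the 5′ signal would be consistent with decay following behind ribosomes.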